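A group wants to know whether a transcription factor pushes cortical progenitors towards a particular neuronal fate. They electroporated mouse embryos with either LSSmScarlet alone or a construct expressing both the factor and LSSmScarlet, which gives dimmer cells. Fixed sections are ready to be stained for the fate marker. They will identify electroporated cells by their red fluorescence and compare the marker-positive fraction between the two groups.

Routine tyramide staining starts with a peroxide block, which can erase the signal that defines this fraction's denominator. To see the consequence, write a cell's measured intensity as I = B + rF, where B is background, F is its original fluorescence and r is the fraction surviving staining.

A cell is counted when I − B exceeds a threshold T, which requires F > T/r. Halving r therefore doubles the brightness needed for inclusion. The dimmer group loses more cells, and if fate depends on expression, the apparent effect shifts. As r approaches zero, no cells qualify and no rescaling recovers them. For LSSmScarlet, even 0.3% hydrogen peroxide for 15 minutes at room temperature can do this.

The comparison thus requires r near one. Omit the peroxide block and detect the marker with a far-red fluorophore-conjugated secondary.

Rearranging gives the check: r = (I after − B after)/(I before − B before). Measure this on the same cells at identical settings, alongside a buffer-only section, and confirm that dim cells remain detectable in both groups before comparing fates.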